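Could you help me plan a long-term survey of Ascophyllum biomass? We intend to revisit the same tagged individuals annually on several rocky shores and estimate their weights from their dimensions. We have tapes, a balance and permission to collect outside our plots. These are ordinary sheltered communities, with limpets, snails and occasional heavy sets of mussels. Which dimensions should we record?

Most people would start with length times maximum circumference squared, the best predictor for harvested plants. On your shores, though, mussels may lodge in the canopy and exaggerate its girth, and undoing their byssus breaks shoots you need next year.

Plan around the worst season. Record length and the girth of all shoots 2–3 cm above the holdfast. Calibrate ln(mass) against ln(length × girth) using cleaned weights from outside plants, and tolerate the extra scatter. Evidence on the size of the mussel problem is thin, so record fouling and compare your estimates with nearby harvested quadrats.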